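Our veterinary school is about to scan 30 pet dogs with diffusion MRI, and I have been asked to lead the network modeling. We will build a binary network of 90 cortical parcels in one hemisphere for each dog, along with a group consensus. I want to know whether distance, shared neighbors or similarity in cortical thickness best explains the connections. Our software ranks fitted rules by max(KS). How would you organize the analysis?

Build it around whether each rule puts connections and hubs in the right places. Your software compares distributions without regard to which parcel has which value. In human cortex, models can earn excellent scores while misplacing hubs and missing more than nine in ten long connections within a hemisphere. Models of primate tracer networks miss hubs and long edges too. Dogs lie outside that evidence, so measure placement without assuming either outcome. It takes little extra computing.

1. Fit each rule and generate 100 binary networks with your 90 parcels and the consensus edge count.
2. For each network, calculate the Kolmogorov–Smirnov distances for degree, clustering, betweenness and edge length. The largest is max(KS). Label that column "distributional fit."
3. Calculate the Spearman correlation between generated and real degree across parcels. This tells you whether the right parcels become hubs.
4. Sort edges into length classes. In each, report what fraction of real edges the model finds and what fraction of its own edges are absent from the data. The human classes are below 30, 30–90 and above 90 mm. For the smaller canine brain, I would start with cutoffs scaled to brain length, fixed before fitting.
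5. Fit a rule using only distance. Then make 20 random parcel maps, smooth each with five rounds of neighbor averaging, and fit them in place of thickness. Evaluate these identically. In human data, such meaningless maps can score as well as biological features.
6. Bring the individual dogs' networks to the same parcellation and density. For every pair, compute max(KS), degree correlation and the Jaccard index, which is shared edges divided by edges present in either network. Set the model-to-data values beside these.

Among the low scorers, favor the rule whose placement most clearly exceeds the baselines. Write that it reproduces canine wiring only if it also approaches dog-to-dog agreement, and otherwise write that it matches the four distributions.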